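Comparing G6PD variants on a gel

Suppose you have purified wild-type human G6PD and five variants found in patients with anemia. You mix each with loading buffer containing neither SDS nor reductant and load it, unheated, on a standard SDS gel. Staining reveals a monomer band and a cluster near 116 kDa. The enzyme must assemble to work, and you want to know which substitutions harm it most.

Ranking by surviving dimer can favor the worst variants. Functional G6PD mostly dissociates on this partially native gel, giving about 70% monomer, whereas variants with impaired structural NADP+ binding persist as a slower, dysfunctional dimer.

Measure the top, middle and bottom dimer bands and the monomer separately. Subtract background, then divide each by their sum. Read increased top dimer with reduced monomer, relative to wild type, as a defect. A normal pattern does not establish normal function. Results differ between laboratories, so check this reading against your own activity measurements.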